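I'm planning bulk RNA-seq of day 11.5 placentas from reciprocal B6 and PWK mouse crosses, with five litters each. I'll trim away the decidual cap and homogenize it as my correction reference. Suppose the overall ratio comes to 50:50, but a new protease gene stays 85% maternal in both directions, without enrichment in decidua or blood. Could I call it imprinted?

You would be assigning a molecule to one part of a preparation because it was recovered with the whole. That overstates membership whenever an adjacent part can supply the same signal. The chaperone Hsp70, purified with stalled ribosomes, seems to be holding the emerging protein, yet can be touching a ribosomal protein instead, probably one exposed by washing.

Your alternative source is the sliver of maternal tissue against the invading trophoblast, which would mimic maternal expression in both crosses. It probably contributes little to a homogenized cap while staying preferentially with the placenta. Its particular genes can then evade a correction that works for nearly everything else. Your result would neither make contamination unlikely nor show that trophoblast prefers an allele.

Look for the transcript in sections, then measure allelic use in trophoblast cultured from each cross. Trophoblast staining alone won't clear it. Meanwhile, report maternally biased tissue expression that could reflect either interface cells or imprinting, with trophoblast allelic usage unresolved.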